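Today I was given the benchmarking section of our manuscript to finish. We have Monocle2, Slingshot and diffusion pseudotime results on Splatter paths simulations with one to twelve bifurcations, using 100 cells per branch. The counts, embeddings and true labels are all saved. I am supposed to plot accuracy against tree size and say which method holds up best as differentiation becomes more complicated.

That plot alone would mix two effects. Nothing in Splatter stops a later branch from landing beside an earlier segment, and each added bifurcation gives it more chances. The resulting shortcuts penalize methods unequally, so I could end up blaming an algorithm for data that no longer resemble their tree.

My first job is to count them. For each dataset, I will divide the nearest-neighbour edges between branches sharing no branchpoint by all edges. This is an untested indicator, so I will compare it with embeddings coloured by true branch. Computing it in normalized expression and each embedding, at several dimensionalities, should distinguish faulty simulations from faulty projections.

Plotting shortcuts against tree size, then accuracy against shortcuts within each size, will show where the benchmark stops being interpretable. Sizes with few shortcuts belong in the main figure, and the others go in the supplement.

I also need a PROSSTT series, again at 100 cells per branch and screened identically. We name a winner only if it leads on properly diverging trees from both simulators.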